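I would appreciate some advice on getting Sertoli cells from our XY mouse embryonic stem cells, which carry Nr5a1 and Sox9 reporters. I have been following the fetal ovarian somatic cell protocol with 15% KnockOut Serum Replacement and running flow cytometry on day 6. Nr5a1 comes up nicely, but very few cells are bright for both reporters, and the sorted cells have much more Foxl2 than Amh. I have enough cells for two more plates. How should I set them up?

The usual response is to copy the embryo by raising FGF9 and removing BMP4, but that leaves WNT signaling uninhibited. Even 100 ng/mL FGF9 cannot substitute for a WNT inhibitor. BMP4 is part of gonadal induction here, functional Sertoli-like cells form in its presence, and blocking it is untested. The change you need comes on day 4.

1. Induce epiblast-like cells for 42 hours. Afterward, use supplemented Glasgow's medium, preferably with 10% KnockOut Serum Replacement, although your 15% also works.
2. On day 0, aggregate with 14 μM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF. CHIR99021 may have a lingering feminizing effect, but that is unproven, and you need it to induce Nr5a1.
3. On day 2, switch to 3 μM retinoic acid, 30 ng/mL Sonic hedgehog, 1 μM PD0325901, 1 ng/mL BMP4 and 50 ng/mL EGF.
4. On day 4, switch to **20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9**. Do not borrow the 2 μM IWR1 dose from other protocols. The minimum effective dose is unknown, so any titration should include 20 μM. Give some wells on each plate vehicle in place of IWR1.
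5. Harvest around day 8, as day 6 is too early.
6. Sort Nr5a1-high, Sox9-high, PDGFRα-negative cells. The vehicle wells should contain almost none.
7. Compare Nr5a1-positive cells from both conditions. IWR1 should increase Amh, Dhh and Hsd17b3 and decrease Foxl2, Fst and Rspo1. Stain for AMH and PAX8 as well, because PAX8-positive supporting-like cells also express Sox9 and can inflate your count.

Evidence of function is still narrow, so test your own line. Inject sorted cells into neonatal seminiferous tubules, selectively ablate the host Sertoli cells, and culture for five to seven weeks. Look for spermatids in donor-lined tubules, without expecting mature sperm.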